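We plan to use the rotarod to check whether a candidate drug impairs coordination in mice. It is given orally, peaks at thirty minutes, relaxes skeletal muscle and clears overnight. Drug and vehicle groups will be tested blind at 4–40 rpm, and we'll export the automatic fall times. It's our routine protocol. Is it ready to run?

Your treatment may change something else that feeds the readout, and groups that differ in such an ingredient can seem to differ in the property being tested. Fly geneticists meet this with the cell-death blocker DIAP1. For unknown reasons it can enlarge gut stem cells, and since bigger cells have wavier outlines, that can pass for a shape defect.

Here the ingredient is hanging on. Mice can gain time by gripping the rod and being carried round, and I suspect that relaxed animals will gain less. You might then blame the drug for incoordination it doesn't cause.

Amend the scoring before you start. Mark each mouse's first complete passive rotation, count all rotations, and keep timing until it falls or reaches 300 seconds. Don't remove it at that first turn, which could hide a real drug effect. Compare the groups before and after the mark. An earlier first rotation fits a coordination problem, whereas a loss confined to the later phase suggests trouble holding on. Test grip strength before calling that weakness.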